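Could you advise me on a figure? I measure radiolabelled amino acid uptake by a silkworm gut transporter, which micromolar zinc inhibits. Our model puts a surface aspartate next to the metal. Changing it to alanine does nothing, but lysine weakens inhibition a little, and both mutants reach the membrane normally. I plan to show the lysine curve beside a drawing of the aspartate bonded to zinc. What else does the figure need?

Leave that bond out for now, and give the alanine curve equal space. It shows that inhibition survives without the carboxylate. Lysine adds a positive charge that can weaken inhibition from outside the site, so its small effect cannot restore your assignment.

Revisit the alignment, replace other nearby candidates with alanine, and repeat the uptake titrations beside wild type. Label the aspartate unconfirmed, since sites occasionally manage with one ligand missing. Experience across proteins is mixed, so check its distance to zinc in an experimental structure, ideally of your own transporter.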